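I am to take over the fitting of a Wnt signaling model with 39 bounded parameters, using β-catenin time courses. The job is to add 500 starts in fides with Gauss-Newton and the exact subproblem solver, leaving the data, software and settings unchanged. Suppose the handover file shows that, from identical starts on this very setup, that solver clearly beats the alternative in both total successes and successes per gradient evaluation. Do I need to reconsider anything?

Ordinarily I would choose the two-dimensional gradient–Newton solver, because exact steps in fides usually give fewer successes per gradient evaluation on Gauss-Newton fits of such models. But some models go the other way, and labs' results differ, which is why I would check from matched starts.

A handover file like that already supplies the check, on my model and my software, with the measures I care about. I don't need to know why exact steps win here to act on it. I will keep the exact solver and queue the 500 starts.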